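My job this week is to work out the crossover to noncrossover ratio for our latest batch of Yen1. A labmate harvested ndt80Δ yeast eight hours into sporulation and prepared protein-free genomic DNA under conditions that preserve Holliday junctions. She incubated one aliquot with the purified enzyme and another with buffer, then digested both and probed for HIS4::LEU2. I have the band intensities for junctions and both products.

Subtraction misleads in living ndt80Δ cells because continuing breaks supply young intermediates, which an induced nuclease probably diverts from becoming noncrossovers. There I would have to halt breakage first. Here, though, Yen1 met extracted, protein-free DNA. Neither tube can start new recombination, and both began with the same products, so buffer is a fair baseline. I will express bands as percentages of lane signal, subtract the buffer values, and divide added crossovers by added noncrossovers, confirming as usual that junctions fell as products appeared.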